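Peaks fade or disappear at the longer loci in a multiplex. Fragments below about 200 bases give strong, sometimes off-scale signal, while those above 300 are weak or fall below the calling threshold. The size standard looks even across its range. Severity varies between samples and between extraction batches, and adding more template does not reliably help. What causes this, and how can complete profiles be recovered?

This is most likely PCR inhibition carried over from extraction, with DNA degradation a close second. Both penalise long amplicons and vary between batches, and the even size standard largely clears the electrophoresis.

To separate them, amplify a few poor extracts neat, at 1:5 and at 1:20. Alongside, run good control DNA alone and spiked with each extract.

- If dilution restores the long peaks and the extract suppresses the control, you have inhibition. Use the best dilution, add BSA at about 0.4 µg/µL, or repurify with a column or beads. Check the affected batches for incomplete washing and residual ethanol.
- If dilution makes things worse and the spiked control amplifies normally, suspect degradation. Confirm it on a gel or with short and long qPCR targets. Re-extract from better preserved material, or amplify the long loci separately with three to five extra cycles.
- If dilution improves balance but the extract does not inhibit, you are probably overloading the PCR, which favours short products. Normalise by fluorometry to about 5 to 10 ng for a typical in-house assay, or 0.5 to 1 ng for a forensic kit.
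- If even the clean control slopes, the multiplex also needs balancing. Reduce the strong primer pairs to 0.05 to 0.1 µM, raise the weak ones to 0.3 to 0.4 µM, and extend for 60 to 90 seconds.

For the next plate, I would combine normalised template, BSA and a hot-start multiplex mix, and halve the primers for the off-scale loci. If the long loci still fail, redesign them to give products under about 200 bases, calibrating the new allele sizes against known samples.

Avoid simply lowering the calling threshold, because the longer allele of a weak heterozygote often drops out first. Confirm weak homozygotes in at least three independent PCRs, and score unresolved loci as missing.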